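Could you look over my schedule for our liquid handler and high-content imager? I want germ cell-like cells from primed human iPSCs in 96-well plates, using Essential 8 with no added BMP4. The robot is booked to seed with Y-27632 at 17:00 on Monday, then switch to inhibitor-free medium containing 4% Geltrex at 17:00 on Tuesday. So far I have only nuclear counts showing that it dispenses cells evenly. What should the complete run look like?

Move the first Geltrex addition to 2.5 hours after seeding, and keep Y-27632 in that medium. The time of this overlay decides which cells form. Given early, it produces amnion-like cells that induce germ cell fate in their neighbours. Your Tuesday addition would give mostly epiblast-like cysts or amniotic tissue, leaving the imager no germ cell-like cells to count. Adjusting density would not recover them.

Rebook the robot for the morning and run it as follows.

1. By 08:00 on Monday, coat the wells with 1% Geltrex and hold them at 37°C for at least an hour. Include spare plates for early fixation.
2. At 09:00, dispense single cells at 35,000 cells/cm² in Essential 8 with 10 µM Y-27632, and incubate at 37°C.
3. At 11:30, exchange into Essential 8 containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632. Pipette slowly, since the cells have only just attached. Time each plate from its own seeding.
4. At 09:00 on Tuesday, supply fresh overlay without Y-27632. Repeat daily, always including Geltrex.
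5. Give negative control wells 500 nM LDN193189 for the first two days. Keep BMP, WNT and TGF-β/NODAL inhibitors out of the others.
6. Check the spare plates for ISL1-positive cells at 24 hours and SOX17-positive, ISL1-negative cells at about 36 hours.
7. On Thursday, fix and stain for TFAP2C, SOX17 and NANOG with a nuclear counterstain. Have the software divide triple-positive nuclei by all nuclei, and expect a few percent. SOX17 alone would also count endoderm.

The timing window has only been mapped coarsely. Before locking the program, try 12-hour and 24-hour overlays beside the early one with your line and matrix lot, and choose by day 3 marker counts.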